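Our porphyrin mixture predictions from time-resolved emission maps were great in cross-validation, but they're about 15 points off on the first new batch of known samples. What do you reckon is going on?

Most likely the model learned features specific to the original batch, and cross-validation hid that because related samples were in both the training and test folds. Repeat scans, shared stocks and synthetic mixtures made from the same references all cause this. Rerun it holding out whole days or preparations. If the error climbs towards 15 points, the original score was optimistic. If you only had one batch, it never tested transfer at all.

If you trained on summed pure references with similar spectra but distinct lifetimes, check the normalisation too. Scaling each map by one factor lets the model rely on small spectral differences that real mixtures may not reproduce. Try dropping a fixed set of dim wavelength channels and scaling each remaining decay to the same peak height, after summing, so it must use lifetimes. Retrain and process real maps identically. This may not help, so compare both versions on known mixtures.

Something may also differ in the new batch, and I'd check these in order:

- Oxygen or solvent conditions may have changed. Oxygen modestly shortens free-base porphyrin fluorescence lifetimes and strongly quenches platinum or palladium porphyrin phosphorescence. Look for changed decays with unchanged spectra, and standardise temperature and air equilibration or degassing.

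- The porphyrins may be in a different state. Aggregation, protonation and photobleaching all alter their signatures or brightness. Look for a shifted or broadened Soret band, match the solvent and pH, protect samples from light, and keep absorbance below about 0.1.

- The instrument or preprocessing may have shifted. A displaced rising edge or a wavelength offset common to all components is the clue. Remeasure the instrument response and confirm identical binning, background subtraction and normalisation. Check the excitation wavelength too, because a small shift near the Soret band changes relative brightness.

- The stock concentrations may be off. This gives a consistent bias with normal map shapes, so verify both sets of stocks by absorbance.

The quickest experiment is to measure each pure porphyrin from the new stocks, take its absorption spectrum, and overlay the maps on the old ones. Then fit the new mixtures against those fresh references by non-negative least squares. If that recovers the known proportions, the old calibration is at fault. If only the mixtures misbehave, dilute them fivefold to test for aggregation or reabsorption, and overlay them on summed references, since spectral mismatch can bias this fit too.

For a lasting fix, train on at least three independent batches and keep another batch of real mixtures untouched for testing. Meanwhile, use same-day references.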